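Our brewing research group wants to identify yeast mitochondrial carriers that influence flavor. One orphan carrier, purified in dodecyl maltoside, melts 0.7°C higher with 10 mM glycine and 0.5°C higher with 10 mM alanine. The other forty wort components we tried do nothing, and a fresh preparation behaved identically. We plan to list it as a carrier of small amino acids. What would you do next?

First try both compounds on carriers with unrelated substrates, such as the phosphate, ADP/ATP and dicarboxylate carriers. Even at 10 mM, glycine and alanine can lift melting temperatures nonspecifically by roughly 0.5–1°C, so repeatability, similar chemistry and forty negatives do not establish recognition. The size in your detergent is uncertain. Measure every protein at 10 and 50 mM under matched conditions, subtracting its own compound-free melting temperature. If yours responds alone or far more strongly, test transport in liposomes. If all respond alike, leave it unassigned and screen additional metabolites.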